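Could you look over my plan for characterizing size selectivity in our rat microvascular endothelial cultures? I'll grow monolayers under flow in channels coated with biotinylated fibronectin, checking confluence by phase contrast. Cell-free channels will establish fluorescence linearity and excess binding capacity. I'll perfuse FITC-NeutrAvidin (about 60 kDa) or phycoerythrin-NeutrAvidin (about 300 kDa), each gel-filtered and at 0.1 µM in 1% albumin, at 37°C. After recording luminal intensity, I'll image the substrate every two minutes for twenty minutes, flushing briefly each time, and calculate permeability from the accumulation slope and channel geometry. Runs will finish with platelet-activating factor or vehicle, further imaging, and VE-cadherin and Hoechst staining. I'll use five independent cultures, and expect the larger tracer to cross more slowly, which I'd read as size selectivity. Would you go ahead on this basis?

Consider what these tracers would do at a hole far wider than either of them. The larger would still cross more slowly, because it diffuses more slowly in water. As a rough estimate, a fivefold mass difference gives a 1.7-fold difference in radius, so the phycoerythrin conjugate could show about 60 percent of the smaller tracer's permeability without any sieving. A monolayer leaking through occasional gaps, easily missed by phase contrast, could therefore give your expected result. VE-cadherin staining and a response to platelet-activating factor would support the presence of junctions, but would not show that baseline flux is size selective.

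Your own data will address that, since a permeability ratio clearly above roughly 1.7 indicates restriction beyond free diffusion.

Could anything besides size separate the tracers? Size rankings fail when probes take different routes, but both of yours are NeutrAvidin proteins expected to cross mainly at junctions. Gel filtration removes free dye and aggregates, and referencing each slope to its own luminal intensity largely cancels label brightness. Extra tracers would each cost runs in five more cultures, and further optical calibration would need an independent assay of captured protein. With a shared route, and linearity and capacity already checked, neither is likely to change the ranking.

Go ahead as planned, with both tracers at 0.1 µM in five cultures, and report their permeability ratio.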